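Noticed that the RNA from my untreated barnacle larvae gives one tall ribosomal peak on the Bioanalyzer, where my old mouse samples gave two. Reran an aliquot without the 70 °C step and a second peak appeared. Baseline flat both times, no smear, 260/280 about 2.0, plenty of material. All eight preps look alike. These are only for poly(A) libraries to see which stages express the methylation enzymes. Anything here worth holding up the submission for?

No, go ahead and submit. This is the hidden break found in the 28S rRNA of most arthropods. Heating separates the molecule into two pieces that run alongside 18S, giving one tall peak. The second peak returning without heat is the standard confirmation, and your flat baselines indicate intact RNA.

Send the facility both traces and mention the hidden break, so they don't reject the samples on RIN or the 28S/18S ratio. Ask them to use their normal poly(A) protocol, with the fragmentation time for intact RNA.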